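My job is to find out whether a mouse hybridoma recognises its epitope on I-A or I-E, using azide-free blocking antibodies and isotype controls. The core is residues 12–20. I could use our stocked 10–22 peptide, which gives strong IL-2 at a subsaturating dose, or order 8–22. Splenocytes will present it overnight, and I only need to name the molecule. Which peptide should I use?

Azide toxicity could mimic blocking, but these antibodies contain none. What catches my eye is the pared-down ligand. Taking away supporting neighbours can weaken binding enough to understate potency or hide a real response. For class II peptides, native residues three and four places before the core can contribute severalfold, probably through MHC binding, and glycines only partly replace them. Hence the default of keeping the flank through P-4, even across a competing register.

My stock stops at P-2 and may well be weaker. To mislead me, though, that weakness would have to erase the signal or enter a potency comparison. The signal is strong, and every well gets the same peptide. I will use 10–22 at its working dose, add anti-I-A, anti-I-E or the matching isotype control, and see which antibody suppresses IL-2.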